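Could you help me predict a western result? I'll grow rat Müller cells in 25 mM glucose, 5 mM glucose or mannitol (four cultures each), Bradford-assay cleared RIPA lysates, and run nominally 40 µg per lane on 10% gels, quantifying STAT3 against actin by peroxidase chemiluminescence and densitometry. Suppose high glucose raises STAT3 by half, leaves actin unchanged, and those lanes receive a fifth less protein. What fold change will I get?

I'll start with the protein itself. A high-glucose lane holds 32 µg against the control's 40 µg, so it contains 1.5 × 0.8 = 1.2 times as much STAT3 and 0.8 times as much actin. Dividing recovers 1.5, provided both bands respond in proportion to their amounts.

Could STAT3 be left behind on the way? If glucose sends it into the nucleus, some might go out with the pellet. But RIPA extracts nuclear STAT3 reasonably well, and a substantial share would have to become insoluble in just one condition, which seems unlikely. Phosphorylated STAT3 still runs in essentially the same place, and proportional transfer losses cancel between lanes.

The step I distrust is turning actin into signal. Actin is so abundant that its response commonly flattens at roughly 5 to 15 µg of lysate under ordinary antibody conditions. At 32 to 40 µg, extra actin may pass through a locally full membrane, be inaccessible to antibody, or recruit peroxidase that has run short of substrate. A shorter exposure fixes none of these. The much scarcer STAT3 is more likely to stay proportional.

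That is enough to matter. If actin reads 0.9 of control instead of 0.8, the ratio becomes 1.33. If it doesn't fall at all, the ratio is 1.2, and the blot looks evenly loaded. The mannitol lanes would not reveal this.

I therefore expect roughly 1.2 to 1.3-fold, underestimating the true 1.5, because actin will fail to register most of the underloading. To recover 1.5, I'd run a lysate dilution series from about 2.5 to 40 µg, choose a load where STAT3 is proportional, and normalize to a total-protein membrane stain, using actin only if it is also proportional at that load.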